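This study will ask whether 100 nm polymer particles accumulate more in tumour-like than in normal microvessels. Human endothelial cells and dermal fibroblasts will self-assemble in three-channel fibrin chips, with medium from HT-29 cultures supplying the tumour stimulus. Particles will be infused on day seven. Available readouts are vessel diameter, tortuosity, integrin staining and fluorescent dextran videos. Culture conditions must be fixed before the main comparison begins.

We will select conditions by reliable day-seven dextran perfusion together with altered morphology. Integrin intensity will not decide, because conditioned fractions of one-half or more boost it while distorting networks and compromising flow. The default will be one-third from 48 hours, on its established schedule of withdrawing supplemental VEGF and FGF at 24 hours, including in controls. Because continued supplementation can support unconditioned networks, a pilot will compare both schedules with and without conditioning. Evidence for the dose is limited, so we will also assess lower fractions.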